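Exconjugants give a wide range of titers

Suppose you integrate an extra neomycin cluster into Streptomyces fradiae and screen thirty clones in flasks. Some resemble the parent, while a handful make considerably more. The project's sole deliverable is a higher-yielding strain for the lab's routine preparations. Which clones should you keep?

Such a spread can arise from ordinary flask variation and from real differences among clones, including their number of insertions. Integration alters copy number and location together, which matters when you attribute a gain to dosage. Labs' results diverge there, so that claim calls for testing a relocated single copy in the strain concerned.

Your project needs only a better producer, so select as usual. Streak out the leading clones and ferment them again in replicate beside the parent, using your production medium. Freeze stocks of those whose advantage holds, and use the best.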